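Whatever we call switched off may only be turned down, and living cells can do much with the remainder.

Pore mutations in ORAI calcium channels flatten the standard calcium entry assay. Yet stimulated cells keep producing calcium spikes, which soon stop if all the channels are deleted. An undetected trickle probably keeps their internal stores filled.

Likewise, plant cells with an inducible gene for making the hormone auxin can leak enough expression to boost growth without inducer, hiding the gene's benefit. Both experiments have a supposed zero that is doing real work.

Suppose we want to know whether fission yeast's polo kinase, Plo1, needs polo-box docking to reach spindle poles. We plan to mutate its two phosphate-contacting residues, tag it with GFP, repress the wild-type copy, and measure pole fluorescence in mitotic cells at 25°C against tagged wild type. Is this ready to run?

Two substitutions are being trusted to remove an interaction, and small changes often leave some function. This mutant is our leaky channel or gene: if it still docks, bright poles will make docking look dispensable.

In budding yeast Cdc5, the corresponding "pincer" mutant, H641A/K643M, keeps roughly 50–70% of its chromatin immunoprecipitation signal at cohesin sites. Removing nearly all of it takes changes to the peptide-binding cleft, such as W517F/V518A/L530A. For Plo1 this is only a suspicion, so before running, build the equivalent cleft allele, including the conserved tryptophan. Confirm equal protein levels, and compare both mutants in cells.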